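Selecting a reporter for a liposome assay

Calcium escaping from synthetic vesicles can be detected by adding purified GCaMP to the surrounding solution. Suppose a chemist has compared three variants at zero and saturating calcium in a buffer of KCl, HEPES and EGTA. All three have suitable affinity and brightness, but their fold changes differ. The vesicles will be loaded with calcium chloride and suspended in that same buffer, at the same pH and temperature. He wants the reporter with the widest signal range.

He can use the measurements as they stand. Trouble arises when variants are ranked without magnesium and then used somewhere rich in it, such as cytosol. There, Mg²⁺ may boost calcium-free emission severalfold, by very different amounts in closely related mutants, while peak emission holds steady. This assay has no magnesium inside or outside the vesicles, so the calibration already matches the working conditions. He should divide each variant's saturated fluorescence by its calcium-free fluorescence, choose the highest ratio and proceed with the release assay.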